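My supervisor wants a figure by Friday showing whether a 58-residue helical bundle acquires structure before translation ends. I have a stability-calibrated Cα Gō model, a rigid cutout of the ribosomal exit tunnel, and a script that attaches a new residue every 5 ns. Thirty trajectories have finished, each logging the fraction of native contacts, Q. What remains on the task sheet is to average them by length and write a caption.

Plotting these straight away could pass off contacts caused by hurried growth as early folding. I cannot even call Q a lower bound, because residues added before the chain has diffused outward may crowd together and push it up.

I will run thirty more trajectories at 50 ns per residue and overlay the mean profiles with uncertainties. If they differ, I will try 500 ns, continuing until a tenfold slowdown changes nothing. Support for crowding itself is indirect, so I will also check whether faster runs hold more residues inside the tunnel at equal length.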